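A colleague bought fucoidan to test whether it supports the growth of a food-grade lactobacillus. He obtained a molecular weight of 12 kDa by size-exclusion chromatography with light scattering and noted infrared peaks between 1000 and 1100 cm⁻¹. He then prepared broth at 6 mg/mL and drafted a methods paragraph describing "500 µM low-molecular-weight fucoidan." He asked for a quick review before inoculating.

The arithmetic is right, but neither measurement shows that the broth contains fucoidan. Mannitol absorbs in that infrared region, and a product without the polymer can still return an ordinary-looking molecular weight. Mannitol or glucose might also feed this organism and imitate a prebiotic effect.

He should postpone inoculation and return to the original powder. The existing spectrum can be inspected immediately for sulfate at 1210–1260 cm⁻¹. He should then have sugars quantified per gram by anion-exchange chromatography, with and without acid hydrolysis, against fucose, glucose, mannitol and uronic acid standards. Hydrolysis should release fucose as a major component. Combustion analysis completes the check, with 2.25 × (%S/%C) approximating sulfates per residue for six-carbon sugars whose sulfur is all bound sulfate.

Consistent evidence of fucose and sulfate would support his description. Absence of either calls for a replacement lot, and a predominance of other ingredients makes it a mixture. Pending those results, he should delete the molarity and write "6 mg/mL of a product sold as fucoidan, identity unverified," followed by the lot number.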